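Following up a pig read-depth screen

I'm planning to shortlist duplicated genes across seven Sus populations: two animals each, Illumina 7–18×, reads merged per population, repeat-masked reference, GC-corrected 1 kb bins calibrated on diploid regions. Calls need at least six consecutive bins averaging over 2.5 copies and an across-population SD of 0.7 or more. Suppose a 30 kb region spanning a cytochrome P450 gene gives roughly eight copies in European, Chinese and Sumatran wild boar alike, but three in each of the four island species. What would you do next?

Your region would clear both filters comfortably, with an across-population SD of about 2.7 and up to 30 bins, depending on masking. Even at 7×, counting noise over that length is far smaller than a five-copy difference.

Merging does hide differences between animals, since a pooled eight could be a six and a ten. But for individual variation to create this pattern, high-copy animals would have to land in all three wild boar pools and low-copy animals in all four island pools, with closely matching averages on each side. That is unlikely across fourteen animals. Pooling limits what you can say about fixation, but hardly threatens the contrast.

I also considered whether island reads map less well to a Sus scrofa reference. To turn eight copies into three, you would need to lose over 60% of them at this locus, relative to the diploid calibration regions. These species are close enough that this is improbable with ordinary alignment settings, and flanks sitting at two copies would add reassurance. Related P450 genes could contribute reads, but a shared set of paralogues should contribute similarly in every population. That mainly affects the absolute count and which family member has expanded.

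I would shortlist it and move to validation. Split the existing reads by animal, inspect the boundaries to see whether the whole gene is included, and run droplet digital PCR on all fourteen DNAs. Use primer and probe sites conserved across the species but distinct from other P450s, a known two-copy reference, and a restriction digest to separate tandem copies. I expect it to confirm substantially more copies in wild boar. If so, type more animals and examine expression in a relevant tissue, probably liver. An outgroup would help distinguish wild boar gain from island loss.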